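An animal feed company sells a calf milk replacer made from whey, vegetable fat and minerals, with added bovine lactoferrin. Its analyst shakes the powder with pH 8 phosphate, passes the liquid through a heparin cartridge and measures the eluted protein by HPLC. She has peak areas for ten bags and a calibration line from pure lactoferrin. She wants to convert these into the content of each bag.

A hasty conversion would count lost protein as absent. The reading equals content × fraction extracted × fraction surviving cleanup. Adding a known amount S therefore estimates those fractions' product: recovery = (spiked − unspiked)/S.

Matrix binding lowers the first fraction, and calcium lowers the second. If recovery falls below 0.9, address both with pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together. Consider two or three extractions below 100 mg/100 g. Dairy evidence is limited and mixed, so validate with spikes in this feed.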